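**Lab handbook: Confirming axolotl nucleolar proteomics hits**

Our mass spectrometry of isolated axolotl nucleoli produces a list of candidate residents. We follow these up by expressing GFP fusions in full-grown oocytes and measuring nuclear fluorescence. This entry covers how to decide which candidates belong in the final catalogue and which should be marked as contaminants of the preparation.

1. **Flag subunits of stable, early-assembling cores.** Oocyte nucleoli predate the injection, so real residents may fail to accumulate, probably because their sites are taken and turn over slowly. In Xenopus, Dkc1 and Nop10 can look negative although their partners Gar1 and Nhp2 accumulate.

2. **Pilot flagged candidates in embryos too, and begin there for dyskerin.** Dividing cells continually build complexes that new protein can enter. Inject at the one- or two-cell stage and image after gastrulation. Titrate from the frog range of 100–500 pg, allowing for slower axolotl development.

3. **Run fibrillarin in both systems.** It reveals failures of injection or imaging.

4. **Measure unwashed nuclei, because washing drains the nucleoplasm.** Subtract background and divide nucleolar by nucleoplasmic signal. Enrichment requires a ratio clearly above one.

5. **Retest intact, nuclear oocyte negatives in embryos before rejecting them.** Keep the construct unchanged so that the cell type is what you test. Extra mRNA is unlikely to overcome filled sites.

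6. **Record double negatives as unconfirmed.** This guidance rests on limited frog observations, and your pilot must establish whether it transfers.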